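Anyone attaching a bulky label to detect extra sulfur on a protein expects the gel to show what was there beforehand. Yet a sample made entirely of linked pairs can appear as labelled single subunits, probably because labelling cuts a delicate sulfur bridge.

Enzymologists likewise expect added iron merely to keep an iron-dependent enzyme working. When the product contains an oxygen–oxygen bond, the supplement can yield an isomer instead, probably by cleaving that bond, and the enzyme is assigned the wrong function. In both assays, a routine aid to measurement changes the thing measured.

Exercise

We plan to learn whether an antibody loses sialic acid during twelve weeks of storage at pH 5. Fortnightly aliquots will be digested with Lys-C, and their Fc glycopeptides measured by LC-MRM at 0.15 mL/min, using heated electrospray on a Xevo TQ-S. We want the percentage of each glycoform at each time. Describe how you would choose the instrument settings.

Solution

A weakly attached group must pass through a high-energy stage before being recorded. Wherever this happens, some molecules may be converted and then tallied under another identity. The spray matches the label or iron, the sialic acid linkage matches the bridge or peroxide, and the smaller glycoform matches the false subunit or isomer. Even fresh antibody would look partly degraded, and slight real losses could be obscured.

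One can omit a label or supplement, but ionization is indispensable and must be made gentler. The analogies cannot say how. On this instrument, the effective controls are desolvation temperature, gas flow and, less powerfully, capillary voltage, although evidence covers only one peptide backbone. Fragmentation can continue throughout a featureless cone ramp.

Inject a pure sialylated standard and calculate F, the desialylated area divided by desialylated plus intact area. Run a factorial design on the three controls, with repeated center points near 400 °C, 400 L/h and 3 kV. Model F and parent signal, and select minimal F at workable sensitivity. If cone and offset leave F unchanged, tune them for signal.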